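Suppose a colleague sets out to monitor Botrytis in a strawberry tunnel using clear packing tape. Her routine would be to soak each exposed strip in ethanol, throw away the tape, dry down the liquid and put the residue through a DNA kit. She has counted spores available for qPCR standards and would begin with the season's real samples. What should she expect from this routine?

She should first dry about 10,000 spores onto spare strips and compare bead-beating the tape, her soak and film-free spores in triplicate. With other moulds on PCR film, limited evidence shows that solvent release can lose all signal, for unknown reasons, while direct beating can roughly match film-free recovery. False negatives are therefore a risk with her tape, though not a certainty. Beating does not suit every adhesive either, and an undamaged strip proves nothing. She should favour direct beating, and start sampling once recovery is within about twofold of film-free spores at realistic loads too.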